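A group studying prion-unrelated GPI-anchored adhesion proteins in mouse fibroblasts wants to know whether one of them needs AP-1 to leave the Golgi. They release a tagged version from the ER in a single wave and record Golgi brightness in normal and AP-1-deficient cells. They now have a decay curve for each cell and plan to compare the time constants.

Golgi brightness falls through every available exit, so approximately 1/τ = k(sorted) + k(tubules). Losing AP-1 can lower the first term while microtubule-dependent, apparently unsorted tubules raise the second, leaving τ unchanged. To suppress the second term, apply 10 µM nocodazole from four hours before release onward. Compare τ(deficient)/τ(normal) with and without it. A larger ratio under nocodazole suggests a bypass. With microtubules intact, check whether normally separate cargoes share tubules. This behavior is known mainly from HeLa cells, so let both tests decide whether it holds in fibroblasts.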